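Continuous gentle mixing makes platelet counts falsely low in citrate and magnesium sulfate tubes, because the platelets clump. After three hours of slow rotation with occasional inversion, both lose about 30%, while EDTA counts barely change. Kept upright and still for that long, citrate loses about 15% and magnesium sulfate almost nothing. The usual dilution correction for citrate does not make up for this loss, so after hours on a mixer a normal count can be read as low. This happens in human blood on a Sysmex XN analyzer, by both impedance and fluorescence. Be alert whenever blood without EDTA is kept moving before a platelet count.

1. Use EDTA unless it causes clumping in that person or your experiment rules it out.

2. Keep citrate and magnesium sulfate tubes upright, still and off the mixer. Invert them only at collection and just before counting.

3. If you cannot use EDTA and must wait up to three hours, choose still magnesium sulfate over citrate and count by fluorescence. By impedance, even fresh magnesium sulfate reads about 10% below EDTA.

4. If you use citrate, count it immediately and multiply by 1.1 for dilution. Rotated citrate is already about 10% down at 15 minutes, possibly because of aggregates too small to be scored as clumps on a smear.

5. If a low result comes from an agitated citrate or magnesium sulfate tube, report it with its handling and repeat it on a promptly counted fresh sample. The loss varies widely between samples, so a fixed correction cannot replace the repeat.

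The size of the loss and the benefit of stillness are established for rotation at about 20 rpm at room temperature, in blood that starts without clumps. Do not assume the same figures, or no loss, for transport, other analyzers, species or anticoagulants, or people whose platelets clump in EDTA. In those settings, count paired tubes from about ten donors at once, give one of each pair your usual handling, keep the other upright and still, and recount after your usual delay. Accept only handling that keeps counts, on average, within about 4.5% of the fresh value. If yours fails, remove the agitation, and if still tubes also fail, count sooner.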